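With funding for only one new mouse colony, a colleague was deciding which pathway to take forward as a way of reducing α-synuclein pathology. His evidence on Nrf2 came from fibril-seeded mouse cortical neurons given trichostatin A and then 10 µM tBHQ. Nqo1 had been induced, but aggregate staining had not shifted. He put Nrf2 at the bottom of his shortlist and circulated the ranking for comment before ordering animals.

This ranking could discard a working pathway. tBHQ stresses cortical neurons while activating Nrf2, which may mask the benefit, although that explanation is unproven. Before ordering mice, he should titrate tBHQ and CDDO-TFEA for 8 hours, pair doses that induce Srxn1 equally in astrocytes, and compare the stress gene Jun in astrocyte-free neurons. He needs an active dose with no Jun rise and no death at 24–48 hours, probably 250 nM CDDO-TFEA. After trichostatin A, that should roughly halve aggregate staining. He should rank Nrf2 on the repeat, remembering that benefit in animals needs its own validation.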